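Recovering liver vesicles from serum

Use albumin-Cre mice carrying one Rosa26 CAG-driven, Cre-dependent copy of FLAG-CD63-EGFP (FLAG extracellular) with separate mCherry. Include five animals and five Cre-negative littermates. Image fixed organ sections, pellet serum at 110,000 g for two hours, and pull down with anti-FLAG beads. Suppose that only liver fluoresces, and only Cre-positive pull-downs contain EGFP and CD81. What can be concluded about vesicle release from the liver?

Your result depends on enough label surviving clearance and recovery. Injected vesicles often clear within minutes, but roughly a hundred million hepatocytes continuously supply only about 2 mL of blood. Even one labelled vesicle per cell per hour would sustain on the order of ten million in circulation. Incomplete pelleting or saturated beads would reduce your yield without creating a Cre-dependent signal.

Free reporter fragments could also bind the beads, but they would sediment poorly in that spin and would not explain the CD81. Its absence from Cre-negative pull-downs argues against ordinary sticking and supports capture of membrane particles carrying both proteins.

CAG-driven tagged CD63 could alter vesicle size, cargo or output. That matters for measuring native secretion, but to overturn your qualitative conclusion it would have to create a release route that otherwise did not exist. This is unlikely for a single copy of a normal vesicle protein in cells with an active endosomal system.

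You can conclude that Cre-labelled liver cells, most likely hepatocytes, release vesicles into the blood, and that at least some carry both tagged CD63 and CD81. Albumin-Cre can also label bile duct cells. The experiment does not establish the native release rate, the liver's share of serum vesicles or a specifically exosomal origin.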